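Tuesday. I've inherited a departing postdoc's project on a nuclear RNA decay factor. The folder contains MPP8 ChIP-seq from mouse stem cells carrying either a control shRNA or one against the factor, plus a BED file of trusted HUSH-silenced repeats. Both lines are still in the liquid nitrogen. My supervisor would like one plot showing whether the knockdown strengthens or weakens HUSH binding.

The natural first move is to average MPP8 over that BED file. But MPP8 also binds without HUSH, particularly on LTRs carrying TRIM28, so my average could go up while the complex comes off those very repeats. I need to thaw both lines and ChIP TASOR in each, probably after tagging it, and map TRIM28. Then I'll plot normalized log2(knockdown/control) for both subunits, split by TRIM28 status, with LINE-1s and LTRs apart. TASOR decides the verdict. If it sinks while MPP8 climbs, HUSH is weakened. For now, my plot can only say "MPP8 binding".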